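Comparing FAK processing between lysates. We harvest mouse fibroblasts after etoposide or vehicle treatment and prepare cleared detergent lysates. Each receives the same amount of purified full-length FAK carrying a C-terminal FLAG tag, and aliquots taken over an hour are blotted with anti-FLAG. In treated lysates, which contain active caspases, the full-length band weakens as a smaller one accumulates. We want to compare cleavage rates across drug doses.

1. Identify what the blot detects. With antibodies against endogenous FAK's C terminus, damage-induced FRNK, a separately transcribed 40 kDa protein, can pass for a fragment. Here only the added, purified protein carries FLAG. The growing tagged band must come from it, so analyze the reaction as ordinary proteolysis without knockout cells or transcript assays.
2. Match total lysate protein, temperature and sampling times, because each affects how much substrate is consumed.
3. Include a zero-time sample, substrate in buffer and lysate without substrate. These reveal existing fragments, instability and antibody background.
4. Quantify unsaturated bands and divide the full-length signal by its starting value. Parent loss is the better measure because fragments may transfer differently or be degraded further.
5. Plot the natural logarithm of that fraction against time. If the plot is straight, the negative of its slope is the apparent rate constant. Compare doses using independently prepared lysates.
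6. Add QVD-OPh to parallel reactions, since lysates contain other proteases. The drop in rate estimates the caspase-dependent share.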